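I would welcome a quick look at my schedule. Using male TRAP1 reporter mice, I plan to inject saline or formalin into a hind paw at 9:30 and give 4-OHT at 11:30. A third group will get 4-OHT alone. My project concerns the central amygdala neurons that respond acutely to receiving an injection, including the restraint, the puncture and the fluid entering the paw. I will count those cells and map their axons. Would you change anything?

Keep your schedule. Early dosing is a problem when the goal is to isolate formalin's effect, because paw saline also raises labeling at two hours in these mice. That goal calls for five hours, when saline labeling is near baseline.

Your target is the acute response to the injection itself, so the cells that saline labels are ones you want, and waiting would largely lose them. Compare each injected group with the group given 4-OHT alone, treating mice as replicates. Inject at 9:30 and give 4-OHT at 11:30 as planned.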